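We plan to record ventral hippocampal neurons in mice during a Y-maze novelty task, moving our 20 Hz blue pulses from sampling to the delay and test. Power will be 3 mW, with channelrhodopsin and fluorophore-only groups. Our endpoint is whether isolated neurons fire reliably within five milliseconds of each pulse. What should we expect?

Best answer: Tissue warming is the familiar objection, but it should be slight at your pulsed 3 mW.

More interesting is that your controls also get a stimulus they can perceive. That can mask an effect if it shifts the measured outcome in the treatment's direction. With your new timing, even opsin-free mice can lose their novel-arm preference, probably through distraction, leaving no behavioural deficit to find.

Your mice may well do that, but your outcome is spike timing. Seeing a flash cannot drive hippocampal spikes within five milliseconds, whichever arm the mouse chooses. Run the comparison as planned, and expect reliable, short-latency firing only in the channelrhodopsin group.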